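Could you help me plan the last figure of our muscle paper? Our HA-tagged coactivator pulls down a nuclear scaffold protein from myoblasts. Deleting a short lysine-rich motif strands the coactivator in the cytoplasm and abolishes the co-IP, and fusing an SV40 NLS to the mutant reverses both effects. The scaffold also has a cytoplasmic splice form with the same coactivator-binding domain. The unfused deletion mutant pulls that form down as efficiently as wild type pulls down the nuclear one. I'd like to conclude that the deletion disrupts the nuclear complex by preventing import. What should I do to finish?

Your interpretation is sound, and the standard rescue figure will serve.

I would hesitate if the deletion associated only when it carried the SV40 signal. That signal is basic, like the motif you removed, and might stand in for it in the complex, even when attached far away. Such cases call for substitutions at the third position of the native NLS core, which can disturb association while sparing import. Your unfused mutant, though, already associates efficiently when the scaffold's binding domain is available in the cytoplasm. It has no added signal that could be doing the binding for it.

I would finish the work as follows.

1. Express wild type, the deletion and the NLS fusion side by side with the nuclear scaffold. Include the unfused deletion with the cytoplasmic splice form in the same experiment, since that pairing carries the most weight.

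2. Image every combination with a nuclear counterstain, so readers can see which pairs share a compartment.

3. Perform the HA immunoprecipitations with identical lysis and wash conditions. Include an empty-vector control for each scaffold form to show that neither sticks to the beads.

4. Blot inputs and eluates for both proteins at unsaturated exposures. Judge scaffold recovery against its input and the amount of coactivator captured, and repeat with independent transfections.

5. Place each image above its corresponding lane, and label clearly which construct has the added signal. Add a diagram of the binding domain shared by the two splice forms.

6. State that the motif is required for nuclear localization and that the mutant still associates when it shares a compartment with the scaffold. Use the word association, because a co-IP cannot establish direct contact, and mention that the proteins were expressed from plasmids.

You have no need for a new round of mutagenesis before submitting.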